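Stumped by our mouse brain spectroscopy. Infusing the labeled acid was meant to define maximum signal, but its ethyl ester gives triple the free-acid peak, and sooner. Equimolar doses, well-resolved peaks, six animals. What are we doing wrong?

Probably nothing. Your ester is most likely acting as a prodrug. Most carboxylic acids are ionized at blood pH and enter the brain slowly, often through saturable transporters. The neutral ethyl ester diffuses across, and esterases then release the acid inside, where its charge helps retain it. That gives just what you see, a larger and earlier free-acid peak. The acid infusion measures how well the acid gets in, so it was never a true ceiling.

The main alternative is that some signal comes from outside brain tissue. Mouse plasma has high carboxylesterase activity, so part of the ester will become acid in the circulation. Blood is only a few percent of brain volume, making this a weak explanation for a well-placed voxel, but scalp and muscle can contribute substantially with surface-coil or slice localization. Less likely, acid released inside cells relaxes differently, inflating the ratio. A fully relaxed acquisition at the shortest echo time would check that.

The quickest decisive test is to take about three mice per compound at the time of the ester's peak effect, collect plasma, rapidly freeze the brain, and measure labeled acid and ester by LC-MS or extract NMR. Collect blood onto ice with an esterase inhibitor such as BNPP and extract the brain in cold acetonitrile, or hydrolysis in the tube will create the result you're testing for. Spike ester into blank tissue to confirm the quench works.

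Roughly threefold more acid in the brain extracts, with a higher brain-to-plasma ratio, confirms better entry. If plasma acid is also tripled, the ester is probably changing systemic exposure. If brain concentrations match, go back to localization and relaxation.

Meanwhile, I'd keep the data and use the ester wherever you want the most signal, with the acid as a comparator. For the reference you originally wanted, calibrate against a phantom of known concentration, corrected for coil loading and relaxation, or against the extracts themselves.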